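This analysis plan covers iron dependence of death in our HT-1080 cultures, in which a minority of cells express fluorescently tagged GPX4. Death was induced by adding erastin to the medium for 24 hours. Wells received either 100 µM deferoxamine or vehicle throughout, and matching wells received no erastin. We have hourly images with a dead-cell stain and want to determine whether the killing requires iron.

When light rapidly degrades GPX4, poorly permeable deferoxamine can spare neighbors yet miss triggered cells despite hours of pretreatment, which calls for permeable 2,2′-bipyridyl at 100 µM. Our trigger is a day of erastin exposure, the slower kind of ferroptosis that deferoxamine commonly blocks. We will therefore use the ordinary analysis.

We will plot percent death over time, compare areas under the deferoxamine and vehicle curves, and interpret protection as support for iron dependence. Because chelator results vary between laboratories, we will check that any protection repeats across our cultures.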